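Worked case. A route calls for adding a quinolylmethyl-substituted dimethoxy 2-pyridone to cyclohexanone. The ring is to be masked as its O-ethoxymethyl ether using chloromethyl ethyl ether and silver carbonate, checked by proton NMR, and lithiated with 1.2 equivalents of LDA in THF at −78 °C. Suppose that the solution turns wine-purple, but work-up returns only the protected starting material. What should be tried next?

Look first for anything that has been inferred rather than measured. Here, the position of a group is inferred from the behaviour of other reagents. If a new reagent reacts by a different pathway, it may select the other available atom, and the error will surface only when a later step needs the right isomer.

Silver salts send ordinary alkyl halides to pyridone oxygen. Chloromethyl ethyl ether can go exclusively to nitrogen instead, probably because of its oxocarbenium character and the lability of its products. Either isomer can show a singlet near 5.7 ppm, and either gives the purple colour, but the N-isomer fails to add, presumably because its anion is too stable. A screen of bases and temperatures would therefore probably be spent on the wrong compound.

The next experiment is a carbon spectrum. The protecting group's methylene appears near 91 ppm on oxygen and is expected at 71–78 ppm on nitrogen. HMBC correlations to both carbons flanking nitrogen confirm the latter.

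If the N-isomer is found, repeat the protection without silver, avoiding less polar solvents, which also favour nitrogen. Stir the pyridone at 0.3 M in dry DMF with DIPEA (2 equivalents) and chloromethyl ethyl ether (3 equivalents, a volatile carcinogen) for 3 hours at room temperature. Limited precedent suggests about four parts O-ether to one of N-isomer. Separate them on silica, verify the O-ether, and repeat the lithiation unchanged.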